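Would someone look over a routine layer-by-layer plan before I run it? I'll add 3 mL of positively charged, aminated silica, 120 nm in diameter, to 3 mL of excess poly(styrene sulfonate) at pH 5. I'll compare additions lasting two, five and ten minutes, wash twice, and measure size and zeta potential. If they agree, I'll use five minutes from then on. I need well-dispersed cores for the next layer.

**Best answer:** Consider what is in the beaker halfway through. Half the material has already had its charge reversed, and the rest is entering with the original sign. Two suspensions that are each stable can coagulate when they meet like this, and if collisions take far less time than the addition, two minutes may be as bad as ten.

In your case, negative, polymer-covered silica could seize the bare aminated beads. You would see consistent but excessive sizes, accept them, and build every later layer around clumps. Zeta potential could look perfectly healthy throughout.

I'm extrapolating from liposomes coated with an oppositely charged polymer, where slow additions can be indistinguishable while one lasting a few seconds gives smaller, more uniform particles. Attraction between early and late particles is the probable explanation there, and whether your silica suffers likewise needs checking.

So widen the comparison before deciding that timing is irrelevant. Keep one slow arm, and replace the others with a 12-second addition (250 µL/s) and an all-at-once injection, both into vigorously stirred excess polymer. Run replicates, and compare size and polydispersity with bare silica before washing, so that pelleting doesn't confuse matters. If the suspicion is right, the fast arms should lie nearer the bare values. If every arm still aggregates, repeat the best at a lower and a higher polymer concentration, since sparse coverage causes clumping but the highest dose isn't necessarily best.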